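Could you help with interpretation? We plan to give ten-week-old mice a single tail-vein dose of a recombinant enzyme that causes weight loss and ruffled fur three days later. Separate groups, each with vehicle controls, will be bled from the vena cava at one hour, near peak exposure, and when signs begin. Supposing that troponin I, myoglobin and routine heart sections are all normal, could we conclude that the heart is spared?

The usual worry is that cardiac puncture will contaminate the samples with troponin, but your vena cava bleeds avoid that. My concern is the long unobserved stretch between samples, in which a response could both start and finish. Immunologists meet this when staining monkey cells for interferon: if they block secretion too late, a brief burst has already left the cells, which then look unresponsive.

Your first bleed may precede any injury, and your second may follow the burst, probably because release has slowed and the markers have been cleared. Markers can be high while mice look healthy and normal during illness, with the heart still damaged. Routine sections can miss that damage too. You could conclude only that markers were normal at the two times sampled.

Results are mixed across labs, with troponin falling after 36 hours or staying raised at 48, so test your own enzyme. Bleed treated and control groups at about 24 and 48 hours, and move the one-hour group to 6–8 hours unless you have reason to expect rapid injury.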